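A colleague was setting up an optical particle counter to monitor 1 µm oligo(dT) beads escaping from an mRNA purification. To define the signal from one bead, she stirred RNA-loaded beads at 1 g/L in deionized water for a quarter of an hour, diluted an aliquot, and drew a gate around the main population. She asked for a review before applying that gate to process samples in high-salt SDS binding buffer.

RNA-loaded beads can cluster within minutes in water, reaching about 3–6 µm depending on concentration, even under vigorous stirring. High-salt buffer with SDS keeps them near 1.1 µm, the reverse of what salt screening suggests. Her gate may therefore describe clusters and miss the single beads she wants to count. She should sonicate the reference in binding buffer, verify singles microscopically, and redraw the gate, repeating the reading every five minutes to check stability. Other bead products may behave differently, so her original suspension deserves a look under the microscope too.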